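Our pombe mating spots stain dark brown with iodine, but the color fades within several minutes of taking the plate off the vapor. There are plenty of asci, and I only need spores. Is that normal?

Yes, that is completely normal. Iodine binds reversibly to a starch-like material in the spore walls, and the color fades as the iodine evaporates. Dark brown spots with plenty of asci mean that the cross has worked. If you want a record, photograph the plate straight away.

Iodine vapor does kill cells, and long exposure can harm spores, so use an unstained spot if you have one. If you stained everything briefly, take material from the thick of the spot and plate a little extra.

For random spores, suspend a small loopful in 1 mL of sterile water with about 5 to 10 µL of Glusulase and incubate overnight at 25 to 30 °C. This digests the ascus walls and kills the vegetative cells. Check under the microscope, wash twice in water, count, and spread 200 to 500 spores per YES plate. Expect colonies in 3 to 5 days at 30 °C, or a little longer at 25 °C for temperature-sensitive strains. The remaining spores will keep for weeks to months in water at 4 °C.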